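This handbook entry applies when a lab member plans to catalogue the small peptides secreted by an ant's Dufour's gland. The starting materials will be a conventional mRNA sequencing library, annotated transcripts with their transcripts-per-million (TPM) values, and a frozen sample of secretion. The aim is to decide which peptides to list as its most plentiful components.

1. View each leading gene's alignments and confirm its boundaries. This matters most, because excess reads in a long 3′ untranslated region (UTR) can give high TPM despite scarce peptide. Two *Tetramorium bicarinatum* venom genes show this, though its prevalence elsewhere is unknown.

2. Divide mean UTR depth by mean coding depth. Repeat for abundant transcripts with comparable total and UTR lengths in that library, to reveal any general bias.

3. Retain TPM for evenly covered candidates. If the controls are equally lopsided, address the library first, because the fault is shared.

4. For a candidate far beyond the controls, exclude mismapping, which can mimic the excess.

5. Reorder all candidates by aligned coding bases per base of coding sequence, which removes the UTR's contribution. Record both orders, because this one is untested as a better guide to peptide and could demote poorly captured RNA.

6. Resolve conflicts by mass spectrometry of the secretion. Untargeted runs miss some peptides, so run a calibrated, targeted assay before striking off an important candidate.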